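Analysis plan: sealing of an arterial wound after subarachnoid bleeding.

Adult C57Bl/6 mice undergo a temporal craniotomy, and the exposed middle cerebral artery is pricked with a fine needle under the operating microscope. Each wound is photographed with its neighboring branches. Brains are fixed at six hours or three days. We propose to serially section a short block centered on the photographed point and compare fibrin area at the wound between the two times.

A hasty review would reject this short block and demand the entire intracranial carotid, adding many sections that cannot contain the wound. That wider collection is needed when a filament is advanced unseen from the neck. In C57Bl/6 mice, such a filament usually appears to pierce the proximal intracranial internal carotid near its sharp bend, and the site varies, so sampling has to start at the carotid canal.

Here the needle enters from outside, at a point that the surgeon sees and photographs. Nothing has to pass the bend, and the position of every wound is known. We will therefore use the proposed block.

We will match each fixed brain to its photograph by the branch pattern, trim with a margin on either side and section through the wound. We will confirm a breach flanked by intact vessel. An observer unaware of the time point will measure fibrin area at fixed section intervals. Each mouse will contribute one value, and we will report the difference between times with its confidence interval, along with any specimens lost in processing.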